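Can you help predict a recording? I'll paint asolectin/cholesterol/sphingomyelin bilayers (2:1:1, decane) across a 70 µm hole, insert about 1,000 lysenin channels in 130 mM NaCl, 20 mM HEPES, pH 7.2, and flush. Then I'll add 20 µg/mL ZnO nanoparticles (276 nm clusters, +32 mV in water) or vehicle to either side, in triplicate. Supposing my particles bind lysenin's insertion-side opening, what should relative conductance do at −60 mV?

At −60 mV, lysenin normally stays open, since its voltage gating occurs at positive potentials under the usual convention of grounding the insertion side. The bare bilayer conducts almost nothing, so relative conductance tracks how much of the channel population remains open and unobstructed. A 276 nm cluster cannot enter a pore a few nanometres wide, but it can cover the mouth, and perhaps several neighbouring mouths. That polarity also favours drawing positive particles into the openings from the insertion side.

Asolectin contains anionic lipids, so might particles binding the membrane distort the result? They would have to deplete the suspension, make leaks or substantially alter the channels from a distance. A 70 µm patch is far too small to deplete the bath. Your salt screens surface charge over less than a nanometre, and lysenin's mouth stands several nanometres above the lipid. Leaks would raise conductance, opposite to a block. Some adsorption is likely, but it shouldn't change the prediction.

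With insertion-side addition, expect relative conductance to fall from 1 over minutes to tens of minutes as clusters arrive and bind, then approach a lower plateau. It will probably stay above zero, because irregular clusters seal imperfectly and some channels will remain uncovered. The depth depends on affinity and stirring, so your figures don't fix a percentage.

From the opposite side, the clusters cannot reach their binding site, so they should produce no comparable block. Any decline there would most likely reflect zinc dissolved from the ZnO, which can close lysenin from either side. Vehicle traces should remain near 1. Normalise each bilayer to its own baseline, and look for the greater, sustained fall after insertion-side addition as the signature of the binding you propose.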